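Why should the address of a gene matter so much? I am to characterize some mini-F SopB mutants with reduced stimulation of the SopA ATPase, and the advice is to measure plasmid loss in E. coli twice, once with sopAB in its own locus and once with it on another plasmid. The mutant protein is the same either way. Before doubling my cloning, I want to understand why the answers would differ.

The difference itself is solid. Poor stimulators add little loss in cis, but increase it hundreds of times when supplied in trans, where wild type still holds the plasmid stably. The reason is unsettled, because the trans arrangement changes both location and dose. SopB made far from sopC may be scarcer at the centromere, which would magnify a defect. Alternatively, the roughly tenfold higher Sop level may sensitize the mutants.

I don't have to choose between these, since the standard setup works under either. I do have to resist tuning expression down to native levels, which might lose the effect. Nor can I save cloning with a constitutive promoter in cis, because that leaves the defects hidden.

So I'll put each sopAB allele, Shine-Dalgarno sequence included, behind the lac promoter on a low-copy pSC101 vector. The plasmid I follow will be a mini-F with sopC, no sopAB and no functional ccdB. My host will be MC1061, which lacks LacI, as the window is narrower in a host where LacI lowers expression.

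I'll pregrow with both antibiotics, then dilute into M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, leaving out selection for mini-F and starting at 37°C. Timed samples go onto LB, and the colonies get replica-plated to selective agar. If the carrying fraction goes from P0 to P in n generations, my loss rate is 1 − (P/P0)^(1/n). I need at least three assays, each with wild-type, partition-free and cis controls, plus a SopA immunoblot to see the expression level.

The trans rates won't tell me what the natural plasmid tolerates, so both sets of constructs earn their place. I'll build both, quote the cis rates for plasmid stability and order the mutant proteins by their trans rates.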